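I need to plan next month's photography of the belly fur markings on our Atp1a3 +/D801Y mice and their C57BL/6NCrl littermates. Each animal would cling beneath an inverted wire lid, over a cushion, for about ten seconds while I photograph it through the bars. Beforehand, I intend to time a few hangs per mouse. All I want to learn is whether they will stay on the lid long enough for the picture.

The surface I'm testing them on is the very one they'll have to hold for the photograph. Staying on a grid is my whole question, so time to fall answers it directly.

This genotype does give me a moment's pause. Its lid times don't differ significantly from those of wild types, even though it does much worse on a thin rod. If I meant to describe these animals as free of motor problems, I'd have to score their holding behavior and put the same mice on the rod. But I'm making no such claim. A mouse that stays put with its hind paws hooked and its tail around a wire has still stayed on for the picture, and a rod result wouldn't change my choice.

So I'll use the actual photography lid at its working height, with the cushion underneath. I'll turn it over gently, time each hang a little beyond the ten seconds I need, and allow rests between attempts. The record will say "holds lid for photograph," and every mouse that does so reliably goes on the schedule.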